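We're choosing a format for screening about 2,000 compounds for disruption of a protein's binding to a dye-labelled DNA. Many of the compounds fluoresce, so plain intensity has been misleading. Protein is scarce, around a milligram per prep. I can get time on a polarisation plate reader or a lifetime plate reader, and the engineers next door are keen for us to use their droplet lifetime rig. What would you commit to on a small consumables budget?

I'd commit to polarisation in black, low-volume, non-binding 384-well plates, with a far-red dye on the DNA. Far fewer compounds fluoresce there, which matters because polarisation also suffers interference. At 20 µL and 100 nM of a 50 kDa protein, 2,500 wells use only 0.25 mg.

1. Use the shortest duplex that binds, at 2 to 5 nM, with 0.01% Tween 20. Titrate protein and choose a concentration giving 60 to 80% binding.
2. Run a pilot plate with free DNA, complex and unlabelled competitor, aiming for Z′ above 0.5.
3. Screen at 10 to 20 µM in 1% DMSO, reading after about 30 minutes. Seven plates will cover compounds and controls.
4. Read compounds before adding DNA, and flag wells with abnormal total intensity afterwards.
5. Retest hits as dose responses, including wells without protein, and check for intercalation by dye displacement.

Try the pilot on the lifetime reader too. It becomes the better choice if the polarisation window is poor and binding clearly shifts the lifetime, though bright compounds can still distort fits.

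I'd skip droplets, since loading 2,000 different compounds and stopping them leaking between droplets is a project in itself.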